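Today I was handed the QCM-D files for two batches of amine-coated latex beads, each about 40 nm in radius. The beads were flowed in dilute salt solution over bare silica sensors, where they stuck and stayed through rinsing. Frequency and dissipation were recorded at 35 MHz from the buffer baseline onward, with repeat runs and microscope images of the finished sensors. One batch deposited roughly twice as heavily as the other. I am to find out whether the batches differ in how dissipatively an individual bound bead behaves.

I need a measure that is independent of how much was deposited. Normally I would extrapolate the acoustic ratio, ΔD/|Δf|, to zero frequency shift. Is there any reason not to?

That procedure fails when linkers hold particles above the surface, with a liquid gap of roughly 10 nm or more. Then |Δf| follows coverage, ΔD follows about coverage^0.85, and the ratio never settles at any measurable loading. Such samples are compared by a in ΔD = a|Δf|^0.85.

My beads sit on bare silica, with nothing holding them off it. They are directly adsorbed, so the ordinary extrapolation is appropriate. Here is what I will do.

1. I will confirm that all runs share the same buffer, overtone and frequency normalization.
2. I will zero both signals just before the beads arrive and drop the earliest points, where dividing by a tiny frequency shift magnifies noise.
3. I will plot ΔD/|Δf| against |Δf| for each deposition, binning so that slow stretches do not dominate.
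4. I will select the straight, low-coverage portion. This choice matters most, because for adsorbed particles |Δf| stops being proportional to coverage above about 5%, and ΔD usually peaks near 20%. Bead counts from the images will tell me how far each run got.
5. I will fit ΔD/|Δf| = r₀ + m|Δf| and take r₀ as the isolated-bead estimate. I will inspect the residuals and shorten the window to see that r₀ holds steady.
6. I will report r₀ in units of 10⁻⁶ per Hz, together with the fitting window and the scatter between repeats.

The unequal final deposits are no obstacle, since both intercepts refer to vanishing coverage. If they differ by more than the repeats do, I can say the batches differ acoustically. I would check bead size and contact with the silica before suggesting why.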